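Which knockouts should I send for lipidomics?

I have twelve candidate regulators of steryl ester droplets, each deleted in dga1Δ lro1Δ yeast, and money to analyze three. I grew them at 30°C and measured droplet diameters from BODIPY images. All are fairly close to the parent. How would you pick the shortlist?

Most people would rank by mean diameter, but that could discard your best candidate. At 30°C, droplets in this background are so sparse and small that even a seipin knockout looks nearly normal.

First reimage everything after 24 hours of growth at 37°C, which boosts steryl esters and droplet numbers. Include sei1Δ in your background, and check viability. Once the parent shows extra droplets and sei1Δ shows both tiny and giant ones, shortlist by changes in the whole size distribution. Keep the rejected strains, because this benefit is established only for seipin complex mutants.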